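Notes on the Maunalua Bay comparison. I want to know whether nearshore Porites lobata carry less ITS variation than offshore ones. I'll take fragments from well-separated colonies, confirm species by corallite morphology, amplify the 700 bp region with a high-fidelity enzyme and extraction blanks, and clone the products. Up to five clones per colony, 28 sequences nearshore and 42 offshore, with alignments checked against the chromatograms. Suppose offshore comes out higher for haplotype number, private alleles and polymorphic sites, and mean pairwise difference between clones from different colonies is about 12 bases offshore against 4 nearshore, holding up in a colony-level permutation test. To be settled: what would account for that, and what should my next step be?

Your two samples differ in size as well as habitat, and 42 sequences will tend to reveal more haplotypes, private alleles and polymorphic sites than 28. Those counts need rarefying to equal numbers of colonies and clones. Mean pairwise difference, however, does not systematically rise with sample size, so extra sampling cannot explain 12 bases against 4. Comparing between colonies and permuting whole colonies also deals with the dependence among clones.

Cloning captures polymerase errors and variation among a colony's ribosomal repeats. High-fidelity errors should contribute well under one base per sequence at both sites, far short of an eight-base gap. Divergent repeats need not cancel between sites, but they are real ITS variation, which is what you asked about.

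I would therefore conclude that the sampled nearshore colonies carry less ITS variation. The likeliest explanation is that they represent a narrower set of lineages, through habitat filtering, restricted recruitment or past mortality, although this locus cannot separate those causes. Next, build a haplotype network labelled by colony and habitat to see whether nearshore sequences are a subset of the offshore ones or a distinct group. Then genotype independent nuclear SNPs at additional paired sites to learn whether the reduction is genome-wide and recurs with habitat.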